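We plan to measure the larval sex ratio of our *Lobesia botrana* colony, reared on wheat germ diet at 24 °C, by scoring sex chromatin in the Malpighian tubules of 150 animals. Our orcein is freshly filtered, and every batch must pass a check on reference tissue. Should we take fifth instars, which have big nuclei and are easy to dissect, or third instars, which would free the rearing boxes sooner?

Weak staining is the usual fear, but your batch check covers that. I would look instead at how each animal gets its label: one class is recognised by something you see, and the other by your failing to see it. That works only while the marker is visible in everyone who carries it. If its appearance changes during development, carriers of the wrong age slip into the other class, however good the preparation.

Your marker is the dark body formed by copies of the W chromosome, and any female without a visible one will be entered as male. You could end up reporting a male excess that the colony doesn't have. Bigger nuclei hold more W copies, so they sound safer, but in this species they are the troublesome ones. Transcription from parts of the W may disrupt the body, though that is unproven.

In *L. botrana* females, the body is clear in third instars, tiny or absent in the large nuclei of fifth instars, and fragmented in adults. A well-stained negative from a late larva does not establish a male, so take the third instars. Fix the tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and inspect many nuclei per animal beside independently sexed controls of that stage. Count a consistent body as female, even if small, and count absence as male only if the control females reliably show one.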